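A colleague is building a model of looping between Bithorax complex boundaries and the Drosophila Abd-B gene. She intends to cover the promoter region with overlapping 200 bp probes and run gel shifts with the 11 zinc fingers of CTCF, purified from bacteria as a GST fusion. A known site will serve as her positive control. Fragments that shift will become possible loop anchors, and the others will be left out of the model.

My review asks for one substantial change, which is to use full-length GST-CTCF. Compared at equal mass, the complete fly protein binds some Bithorax sites that the finger fusion fails to shift. Her model could therefore lack an anchor simply because of the construct she chose. The positive control would give no warning, since the fingers do bind other sites in the complex.

She can express the complete protein in bacteria too, and should try 0.2 μg per reaction first. Alongside the known site, she needs a GST-only lane and an unrelated probe. Once those controls are satisfactory, she can record each promoter fragment as bound in vitro or unbound under her conditions. A blank lane obtained with the fingers supports neither entry and calls for a repeat.

A loop model also assumes that CTCF is present on the chromosome, which a gel cannot establish. She should screen the whole probe set with full-length protein, then enter as candidate anchors those shifted fragments that chromatin immunoprecipitation also supports.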